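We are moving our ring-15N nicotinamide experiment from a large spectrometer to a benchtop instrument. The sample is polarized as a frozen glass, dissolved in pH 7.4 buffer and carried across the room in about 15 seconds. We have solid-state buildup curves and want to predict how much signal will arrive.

Polarization relaxes at each field along the route, so the surviving fraction is S = exp(−∫dt/T1). The shortest T1 dominates. In neutral solution, low-field T1 is roughly 2.5 s, giving exp(−15/2.5), or about 0.25%. A high-field lifetime would badly overpredict your signal.

Walking faster barely helps, so T1 must increase. A ring pKa of 3.35 suggests that pH 7.4 is ample, yet the lifetime keeps improving many units higher, possibly because proton exchange diminishes. A T1 of 40 s would leave about 70%.

Therefore, dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Confirm that the dissolved sample reaches pH 12–13, then carry and detect it that way. It needs no protective additive or transfer magnet. D2O does not rescue neutral transfer and can lower both T1 and polarization in base.

The low-field T1 is an indirect estimate, and results vary between laboratories. Check the prediction by comparing neutral and alkaline shots with equal travel times.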